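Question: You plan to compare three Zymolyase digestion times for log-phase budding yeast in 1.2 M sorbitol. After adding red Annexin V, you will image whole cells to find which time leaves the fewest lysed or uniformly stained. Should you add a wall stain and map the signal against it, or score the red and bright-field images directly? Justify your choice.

Model answer: A probe that recognises more than its intended target can inflate a count. Astrocyte-sorting beads, for example, also recover myelin-lineage cells, probably through a shared antigen. Annexin V likewise marks the bud scars of healthy yeast. When small wounds are being counted, Calcofluor white is therefore needed to exclude patches on chitin rings while retaining those on chitin spots.

For scars to distort a result, however, a local patch must be enough to make a cell count. Here only lysis or uniform staining qualifies. Scars may well stain, but an intact cell with a few patches stays outside the tally whatever their origin. Mapping them would change no classification. Score the red and bright-field images directly, and compare the three percentages.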